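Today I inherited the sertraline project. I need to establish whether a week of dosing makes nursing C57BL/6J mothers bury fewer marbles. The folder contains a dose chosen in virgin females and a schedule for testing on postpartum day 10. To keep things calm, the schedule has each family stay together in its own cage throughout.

I have to take the pups out. With them, a dam buries about one marble in 20, whether at home or in a new cage, leaving sertraline nothing to lower. I will keep litters warm in another room during 30 minutes of acclimation and the 20-minute test.

I cannot trust that dose either, since repeated low-dose citalopram can push separated dams back near zero without affecting virgins. That evidence is narrow and may not extend to sertraline, so I will pilot doses in separated dams and check that vehicle counts sit well above zero.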